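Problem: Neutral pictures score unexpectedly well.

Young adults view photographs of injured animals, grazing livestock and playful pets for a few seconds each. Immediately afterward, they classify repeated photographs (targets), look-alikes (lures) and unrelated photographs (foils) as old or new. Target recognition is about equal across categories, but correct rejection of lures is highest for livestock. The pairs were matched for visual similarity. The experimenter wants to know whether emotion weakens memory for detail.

Likely cause: The score treats two different events as success. A participant may reject a lure after recalling its partner and spotting the alteration, or because the partner was never retrieved. Neither similarity matching nor confidence ratings separate these events. Once recognized resemblance has its own answer, the category ranking can reverse.

Remedy: Run the test with fresh participants as follows.

1. Provide three keys. Use a fixed script defining "old" as identical, "similar" as resembling a studied photograph, and "new" as entirely new.
2. Keep foils in all three categories, giving each its own baseline.
3. Compute P(similar | lure) − P(similar | foil) per person and category. Make this the primary outcome in a repeated-measures analysis.
4. Compute recognition separately as P(old | target) − P(old | foil).
5. Give P(new | lure) − P(new | target) only as a link to older work, without calling it success. Expect it to be much lower with three keys.
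6. Inspect all response proportions. Where lures draw fewer "similar" answers, surplus "old" answers point to confusion with the original, and surplus "new" answers point to failed retrieval. Many "similar" answers to targets suggest that the key means "unsure."
7. Obtain independent arousal ratings for every photograph, foils included. Within each category, compare high- and low-arousal halves matched on valence, since injuries may be more arousing as well as more unpleasant.

Limits: Support is narrow, resting on young adults tested immediately, without a direct experimental comparison of response formats. Check for a reversal by plotting both lure indices from your own data. An emotional advantage may be absent at exposures of a second or less, and neither index directly measures neural pattern separation. Two keys remain reasonable for standard signal detection measures or when participants need a simpler task.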